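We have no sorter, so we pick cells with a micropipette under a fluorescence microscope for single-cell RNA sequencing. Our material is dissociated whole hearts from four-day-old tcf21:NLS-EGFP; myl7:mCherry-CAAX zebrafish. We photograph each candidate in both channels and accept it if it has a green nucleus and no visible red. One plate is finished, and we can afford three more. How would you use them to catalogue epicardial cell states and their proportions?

Pick single green-nucleated cells with faint red as well, once you have confirmed their identity in intact hearts. Your acceptance rule acts just like a strict sorting gate. Part of the ventricular epicardium is weakly red in these fish, so passing over those cells probably inflates outflow tract states in your catalogue.

For confirmation, mount undissociated four-day hearts on a confocal and raise the sensitivity until dim mCherry is detectable. Score ventricle and outflow tract separately in individual slices, because projections superimpose muscle on epicardium. Use nonfluorescent and single-reporter siblings to establish background. The extent of the skew is not established, so these counts are your best guide.

If the faintly red cells are epicardial, take green cells as you encounter them and log their red intensity. Reject visible pairs. After sequencing, look for postnb, wt1a and aldh1a2, with much less sarcomeric RNA than in a few red-only cells picked for comparison.

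Keep the finished plate, but leave it out of your proportion estimates, since it samples the ventricle incompletely.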